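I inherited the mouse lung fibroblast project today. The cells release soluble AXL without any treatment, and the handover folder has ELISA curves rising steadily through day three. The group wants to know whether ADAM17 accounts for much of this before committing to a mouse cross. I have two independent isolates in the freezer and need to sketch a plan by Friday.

Most people would first add BB-94 or GM6001 and cross off ADAM17 if AXL kept accumulating. But what could I conclude from that? Over days in resting cultures, these compounds can miss ADAM17-dependent shedding, even at high concentrations renewed daily. The reason is unknown, and the evidence is too limited to predict how AXL will behave. I would need the knockdown whatever happened, so I will begin there.

I want two independent lentiviral shRNAs, since siRNA might wear off. My controls will be untransduced, empty-vector and non-targeting cells. After selection and recovery, I will condition medium for 72 hours, blotting ADAM17 on the first and last days. I will express AXL per cell, using both isolates and at least three biological replicates.

Alongside, I will overexpress TIMP-1, TIMP-2 and TIMP-3 individually, watching caspase-3 because TIMP-3 can kill cells. A response confined to TIMP-3 would add support.

If both hairpins lower AXL, ADAM17 stays. I will advise dropping it only if thorough depletion leaves release unchanged, with an interval excluding any worthwhile effect.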